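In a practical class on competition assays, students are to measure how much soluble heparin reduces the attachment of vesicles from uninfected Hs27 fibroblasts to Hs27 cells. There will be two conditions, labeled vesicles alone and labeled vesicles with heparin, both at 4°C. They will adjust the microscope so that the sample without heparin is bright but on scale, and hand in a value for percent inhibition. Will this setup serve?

Heparin is the only treatment in this exercise, and it lowers binding in this system. The sample without it will be the brightest, which makes it the proper reference for gain.

That choice becomes risky when heparinase is involved. Enzymatic removal of heparan sulfate from Hs27 cells or their vesicles boosts cold attachment some 2- to 2.5-fold. Because labs report differing outcomes, a digestion experiment needs its direction checked against mock treatment, with detector space for a several-fold increase. These students are digesting nothing and making no claim about a receptor.

They should add equal vesicle doses to chilled cells with and without heparin, incubate for the same time, wash and fix. Next they set the gain on the sample without heparin, keeping its brightest fields unsaturated, and image both conditions identically. After subtracting the background of cells given no vesicles, percent inhibition is 100 × (1 − signal with heparin/signal without heparin). The class can use the setup unchanged.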